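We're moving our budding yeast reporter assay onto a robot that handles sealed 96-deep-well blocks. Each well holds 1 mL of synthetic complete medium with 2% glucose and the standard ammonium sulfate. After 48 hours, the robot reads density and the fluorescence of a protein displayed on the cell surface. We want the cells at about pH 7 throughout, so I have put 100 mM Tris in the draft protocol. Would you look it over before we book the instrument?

Your wells pair ammonium as the main nitrogen source with no way to add base. Its consumption generates acid, and Tris buffers poorly at pH 7 and below. You could end near pH 4 while also slowing growth. Strong citrate-phosphate is no remedy, because a mere 35 mM or so brings a long lag at neutrality.

Cut the acid production by using ammonium sulfate and urea at 2.5 g/L apiece. Keep both, as urea by itself makes pH climb and can leave cells growing sluggishly. Start from 1.7 g/L nitrogen base containing neither ammonium sulfate nor amino acids, and retain your glucose and supplements. Replace the Tris with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, trim to pH 7.0 and pass the medium through a sterile filter.

Sealed deep wells are untested with this recipe, and trapped carbon dioxide may lower pH further. Run one block with unbuffered controls, comparing lag, rate and final density. Read pH promptly in spare wells at 0, 24 and 48 hours. If your assay cannot tolerate about half a unit of drift, test MES or Bis-Tris, checking growth again.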